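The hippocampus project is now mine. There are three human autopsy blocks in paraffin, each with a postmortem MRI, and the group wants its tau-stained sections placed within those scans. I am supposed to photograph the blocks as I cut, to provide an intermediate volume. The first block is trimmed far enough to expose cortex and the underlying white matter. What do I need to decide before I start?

I can only cut these once, so lighting comes first. A head-on view would mix the exposed tissue with whatever lies under the translucent wax. I'll begin with a wide source opposite the camera, both about 57° from normal, and the polarizer passing s-polarization. That is Brewster's geometry, but stopping there would give me washed-out anatomy behind knife lines.

I'll therefore nudge the source upward by a few degrees, re-aim it, and repeat on this one face, leaving camera and filter untouched. I want the strongest gray/white separation I can get before deeper tissue becomes noticeable. I must resist chasing a stripe-free picture, because that would take me too far. Column normalization can reduce the stripes later.

White matter may go from darker to brighter than cortex, or the reverse, so I'll label by anatomy once the lamp is secured.

The benefit hasn't been quantified, so I'll check early frames for smearing in depth and compare them with stains. After grid correction and frame alignment, I'll register MRI to the stack in 3D, then the tau sections in 2D.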